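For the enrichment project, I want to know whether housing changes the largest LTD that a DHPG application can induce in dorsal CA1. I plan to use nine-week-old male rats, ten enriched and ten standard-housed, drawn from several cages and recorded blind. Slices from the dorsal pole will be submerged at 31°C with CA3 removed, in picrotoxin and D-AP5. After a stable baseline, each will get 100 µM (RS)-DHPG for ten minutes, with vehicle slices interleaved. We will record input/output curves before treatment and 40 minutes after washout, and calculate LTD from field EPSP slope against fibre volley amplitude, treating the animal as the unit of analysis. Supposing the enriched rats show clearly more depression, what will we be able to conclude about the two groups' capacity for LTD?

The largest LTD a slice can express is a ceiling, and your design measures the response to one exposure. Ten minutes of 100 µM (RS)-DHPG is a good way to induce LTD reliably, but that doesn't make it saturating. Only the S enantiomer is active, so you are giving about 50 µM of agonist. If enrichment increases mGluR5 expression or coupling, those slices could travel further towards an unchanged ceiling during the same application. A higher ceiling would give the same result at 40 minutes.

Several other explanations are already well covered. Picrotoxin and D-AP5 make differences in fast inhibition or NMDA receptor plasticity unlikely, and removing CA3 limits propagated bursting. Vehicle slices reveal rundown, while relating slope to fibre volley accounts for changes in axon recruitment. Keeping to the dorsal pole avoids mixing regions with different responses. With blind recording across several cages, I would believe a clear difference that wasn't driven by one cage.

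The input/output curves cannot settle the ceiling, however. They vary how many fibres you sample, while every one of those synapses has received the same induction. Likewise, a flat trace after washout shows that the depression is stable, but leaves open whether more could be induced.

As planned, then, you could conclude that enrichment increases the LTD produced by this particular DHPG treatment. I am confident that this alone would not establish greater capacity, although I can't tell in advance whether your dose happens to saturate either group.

What would show that one application had done all it could? More drug would have to stop producing more LTD, so concentration is the thing to vary. The range must be wide, because a simple saturation curve needs about nine times the concentration to climb from half to ninety percent of its maximum. If 100 µM happens to sit near the middle, the plateau could lie in the millimolar range.

I would keep your recording conditions and give separate slices from each rat vehicle, 30, 100 or 300 µM, 1 mM or 3 mM for ten minutes. Fit the maximum and the half-maximal concentration for each group, keeping the animal as the unit, and claim a maximum only if the top two concentrations agree. Since selectivity could suffer that high, confirm that combined mGlu1 and mGlu5 antagonists still prevent the depression.

If the curves reach the same plateau at different concentrations, housing has changed sensitivity. A deeper plateau in enriched rats would support greater capacity.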